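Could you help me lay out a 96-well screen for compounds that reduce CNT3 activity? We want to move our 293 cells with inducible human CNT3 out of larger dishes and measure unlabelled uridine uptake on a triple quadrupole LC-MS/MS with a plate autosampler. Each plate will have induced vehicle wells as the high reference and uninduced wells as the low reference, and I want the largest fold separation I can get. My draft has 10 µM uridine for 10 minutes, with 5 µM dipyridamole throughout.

Change the background inhibitor before you scale up. When unlabelled uridine is measured by LC-MS/MS in these cells, 5 µM dipyridamole roughly doubles the induced signal but nearly quadruples the uninduced signal. It looks a natural choice because it blocks endogenous ENT1 and ENT2, yet it halves the fold separation you are after. Watching only the high reference would hide that loss.

1. Seed induced and uninduced wells on every plate, and handle them identically apart from induction.
2. Make up 10 µM uridine with 50 nM nitrobenzylthioinosine (NBMPR), which selectively blocks ENT1. Inhibitor and substrate should reach the cells together.
3. Give this mixture to both references and to the compound wells, keeping the solvent content matched.
4. Incubate for 10 minutes at 37 °C. Stop, wash and extract by your usual procedure, timing the additions so that every well gets the same exposure.
5. Measure uridine, and divide the mean induced reference by the mean uninduced reference. These conditions give a little over twentyfold in this line. NBMPR raises the induced reading and leaves the controls about as low as they are with no inhibitor.
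6. On your first plate in the new format, also include induced and uninduced replicates without inhibitor. For each cell state, divide the signal with inhibitor by the signal without it. An inhibitor is narrowing your window if that factor is larger for uninduced cells by more than the replicate scatter.

If you would prefer one less reagent in the screen, omitting the inhibitor gives nearly as good a ratio. Dipyridamole does produce a somewhat larger induced-minus-uninduced difference, which is the quantity used for clearance, but your stated aim is fold separation. Write 50 nM NBMPR into the plate protocol.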